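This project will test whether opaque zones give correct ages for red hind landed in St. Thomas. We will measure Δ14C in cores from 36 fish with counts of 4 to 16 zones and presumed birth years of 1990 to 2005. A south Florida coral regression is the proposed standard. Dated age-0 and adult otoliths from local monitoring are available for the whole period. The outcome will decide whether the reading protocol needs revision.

A direct match to Florida could wrongly convict our readers of overcounting. That coral runs about 5‰ above north Caribbean red hind in the 1990s, making radiocarbon ages about two years too young. Why should it run high? Our best guess, and a probable one, is that the two regions' seawater differs.

The first analysis will therefore assess the reference. Ten monitoring samples, comprising age-0 otoliths and adult edges from 1990 to 2005, will be assigned their formation midpoints. We will calculate age bias as −(mean of coral minus sample Δ14C)/|slope|, convert the confidence limits likewise, and examine residuals for a time trend.

Each core will then be dated as capture year minus zone count, plus the spawning fraction of the year, plus half the core's span in years. Summed squared residuals will be compared for age shifts from −3 to +3 years. A minimum at zero will support the protocol, with a close runner-up leaving room for a one-year error.

Florida will serve in that comparison only if its bias is about a year or less and shows no trend. Otherwise, we will first try a local regression with 95% prediction intervals, using more known-age samples, and leave the protocol unchanged meanwhile.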